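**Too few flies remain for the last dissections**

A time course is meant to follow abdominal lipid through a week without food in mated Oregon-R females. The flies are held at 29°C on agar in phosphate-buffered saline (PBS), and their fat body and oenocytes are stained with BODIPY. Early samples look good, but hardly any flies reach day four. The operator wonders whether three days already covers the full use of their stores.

The detail that matters is the PBS. Flies can die on it days before their reserves would give out, so day three need not be the end of lipid use. In longer-lived flies, oenocyte droplets decline, and small droplets emerge in adjacent fat body after about day five.

Switch to the holidic diet's mineral base, verifying these quantities against the standard formula. Autoclave 20 g agar in 850 mL purified water. At 60°C, add 100 mL sterile buffer holding 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Separately add 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Top up to one litre.

Change vials every two days and allow spares for day seven, since ten days is the upper range. Support for this approach is limited, so pilot it beside PBS agar, water agar and pH-matched mineral agar without the acetic acid, which carries a few calories. Check triglyceride and glycogen near death before declaring the stores spent.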